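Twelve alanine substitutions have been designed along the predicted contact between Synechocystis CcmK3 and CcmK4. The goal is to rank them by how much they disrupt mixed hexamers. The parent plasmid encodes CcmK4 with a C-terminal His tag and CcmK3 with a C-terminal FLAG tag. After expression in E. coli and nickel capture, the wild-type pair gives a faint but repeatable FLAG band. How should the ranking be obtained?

A FLAG band arises when partner subunits join bait, survive extraction and are carried onto the resin. Approximately, signal = background + recovered bait × partner per bait × detection response.

A mutant's retained signal is therefore (mutant − background) / (wild type − background), provided bait recovery is comparable. When wild type barely exceeds background, the denominator is tiny, and mild and severe defects become indistinguishable.

The parent must therefore be fixed before mutagenesis. C-terminally tagged CcmK4 gives multiple bands suggestive of proteolysis, and its recovery falls when CcmK3 is present. Same-end tagging also weakens the partner band, by an unknown mechanism and an unmeasured factor.

Rebuild the parent with His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Run it beside co-expressed His-tagged and FLAG-tagged CcmK4. Expect intact bait and a clear partner band weaker than that control. Then introduce the substitutions and rank them in broad classes, checking bait in every eluate. A mutant that abolishes bait recovery cannot be scored as an interface defect.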